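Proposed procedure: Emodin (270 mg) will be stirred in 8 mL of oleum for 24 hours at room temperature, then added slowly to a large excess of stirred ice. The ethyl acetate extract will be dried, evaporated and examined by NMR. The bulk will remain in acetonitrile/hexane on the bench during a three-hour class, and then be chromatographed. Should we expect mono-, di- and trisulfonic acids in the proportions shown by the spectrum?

Comments: Overheating during the quench is the obvious concern, but slow addition to plenty of ice deals with that. Less obvious is that the material is measured at one age and used at another, with nothing done to stabilise it. Components that remain free to react or move keep doing so, and the first forms give way to later ones. Even in frozen plasma, apolipoprotein F slips off its lipoprotein carrier over months, so an old sample separates differently from a fresh one.

Here the sulfonic acid groups are what come off, presumably through hydrolysis by leftover acid and water. The spectrum will overpredict the polysulfonated fractions, and you might wrongly suppose that they had stuck to the silica.

Expect essentially one monosulfonic acid. The completeness of the change is particular to emodin: about three hours in acetonitrile/hexane at room temperature removes the disulfonated products as well as the trisulfonated ones. The class break supplies your selectivity, so write it in as a controlled step.

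1. Note the time between the quench and the first spectrum.
2. Stir the whole crude during the wait. Avoid neutralising or rigorously drying it, since either could slow conversion.
3. Arrange spectra of both layers and any solid at one and three hours. Confirm product growth against an internal standard, and watch for free emodin.
4. After the polysulfonated signals disappear, elute from silica with 10:1 ethyl acetate/ethanol. Look for three aromatic protons and [M−H]⁻ at m/z 349.00.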